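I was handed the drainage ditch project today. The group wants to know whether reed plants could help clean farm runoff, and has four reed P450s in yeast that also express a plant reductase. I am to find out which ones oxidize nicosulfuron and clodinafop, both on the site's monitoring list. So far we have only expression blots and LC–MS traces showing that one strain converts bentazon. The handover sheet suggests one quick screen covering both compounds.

One screen could lose a real hit whichever format I pick. Cells can miss nicosulfuron oxidation, probably through poor uptake, and microsomes can miss clodinafop oxidation. I don't know whether reed enzymes follow that pattern, so I need a known oxidizer of each compound in each format I rely on. The blots and bentazon traces can't stand in for that. Maize CYP81A9 covers nicosulfuron, but I have nothing yet for clodinafop.

That settles the order. I'll start with microsomes and book culture time now for every clodinafop negative.

First I'll induce dense cultures, break them cold with beads, clear at 10,000 × g, and collect membranes at 100,000 × g.

Each tube gets 250 µg protein and 200 µM herbicide in 50 mM Tris-HCl, pH 7.5, totaling 100 µL. Ditch concentrations are tempting, but binding may be weak. I'll start with 1 mM NADPH and allow 20 minutes at 28 °C, stretching to 120 for faint activity. Empty-vector and NADPH-free tubes go alongside.

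Then I'll add one volume of 99:1 acetonitrile:HCl, spin, and inject 5 µL straight away, before acid degrades the nicosulfuron. Its positive-ion signal should shift from m/z 411 to 427 on hydroxylation. Any hit must need NADPH, exceed background, and pass accurate-mass and fragmentation checks.

Next comes the part I mustn't skip. Every strain negative on clodinafop gets induced and fed that herbicide for 24 hours, beside empty-vector yeast, and I'll compare supernatants by LC–MS. Even a small confirmed product counts as turnover, though it gives no specific activity. Double blanks stay provisional until I have a working clodinafop control.

If the group wants rankings, I'll find the linear time and protein range with the positive control, then quantify a unique tryptic peptide per enzyme. P450 amount is the light-to-heavy ratio times the labeled standard added, and microsomal turnover is product divided by time and P450 amount. Inactive protein may pull that figure down.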